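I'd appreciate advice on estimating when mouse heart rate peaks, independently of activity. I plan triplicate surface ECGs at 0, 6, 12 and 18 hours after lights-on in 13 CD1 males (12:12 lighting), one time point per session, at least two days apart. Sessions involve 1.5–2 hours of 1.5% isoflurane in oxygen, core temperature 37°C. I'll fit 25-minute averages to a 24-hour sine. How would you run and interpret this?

I'm comparing each mouse with itself, with movement and temperature fixed, so what else differs between sessions? A constant isoflurane effect cancels from the peak estimate, but sensitivity could vary with time of day. To move the peak by two hours, that variation would need to be at least half as large as the rhythm itself. That's possible, but at a steady concentration I'd expect a smaller distortion.

Could repeated anaesthesia reset the clock? I'd expect any shifts after these exposures to be modest, with two or more days of normal lighting pulling them back. Counterbalancing the order keeps residual carryover from consistently affecting one time point.

Light wouldn't cancel, since a lit procedure room disturbs the clock mainly during night sessions. That is easily prevented with dark transfers, dim red light and covered eyes.

I'd therefore run your plan with those precautions, taking the 25-minute average at a fixed delay after induction, once rate and temperature have settled. I'd centre that window on the target time and fit its actual time, since using induction time could introduce an error of an hour or more. With an intercept for each mouse, I'd expect a peak in the dark phase. Four time points determine a sine's phase but say little about waveform shape, so I'd report the fitted peak, with its interval, as that of the activity-independent rhythm under isoflurane. Telemetry is needed only if you want to claim identical timing in awake mice.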